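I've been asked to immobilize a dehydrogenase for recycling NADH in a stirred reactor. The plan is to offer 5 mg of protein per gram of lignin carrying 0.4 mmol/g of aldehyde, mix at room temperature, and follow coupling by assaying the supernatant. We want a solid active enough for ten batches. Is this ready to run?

The plan treats everything between the attachment points as empty space. Yet large surfaces offer countless weak contacts, which together can hold a molecule firmly. Microscopists get brighter backgrounds when they embed microbes in agarose before fluorescent labelling, possibly because the gel keeps some dye.

My extra surface is greasy lignin, which binds protein unaided. The supernatant could empty beautifully while I collect mostly dead enzyme.

So I'll revise it. Sparse aldehydes on lignin can sharply cut recovered activity, probably because bare backbone harms the enzyme more than extra bonds do. The evidence is thin, so I'll start at 1.5 mmol/g and compare it with 0.4 by activity per gram of washed solid. I'll also reduce a portion with sodium borohydride before adding enzyme, since substantial binding there would reveal noncovalent adsorption.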